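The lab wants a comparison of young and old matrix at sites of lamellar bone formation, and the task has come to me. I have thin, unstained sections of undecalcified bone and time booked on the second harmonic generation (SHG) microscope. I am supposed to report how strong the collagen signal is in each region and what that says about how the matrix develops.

What will tell me which region is which? I cannot simply call the brightest part mature. Deep osteoid should actually be brighter, although it contains far fewer fibrils. Ordered collagen molecules are enough for SHG, and mineral may suppress what I collect from bone.

The thing I need most is therefore an independent picture of mineral in the identical section. I will image both regions together, setting gain on the osteoid, then take that section for calcium and phosphorus mapping. Osteocyte lacunae will anchor the overlay. The strip beside bone that has SHG but hardly any mineral is my candidate deep osteoid, and birefringence continuous with the lamellae will separate it from the superficial layer.

Next I will subtract background from both intensities and divide osteoid by bone, choosing adjacent patches with similar lamellar orientation and keeping the partly mineralized transition apart. I anticipate a ratio above one, though the evidence is sparse enough that I must establish it across our own animals. Fibril abundance will need electron microscopy.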